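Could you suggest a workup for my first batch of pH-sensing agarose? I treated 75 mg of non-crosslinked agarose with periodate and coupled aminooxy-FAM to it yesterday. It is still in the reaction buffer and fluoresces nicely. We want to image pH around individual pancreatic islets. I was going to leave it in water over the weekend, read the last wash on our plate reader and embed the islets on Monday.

Please postpone the islets a few days. A weekend in water could leave much of your FAM unbound inside the gel, and even weeks may be insufficient. It escapes slowly enough to give you a blank wash while still distorting your maps. You need to take the agarose into solution and precipitate it again.

Set aside a small piece to wash only in water. Protect everything from light, and choose filters that tolerate the solvents.

1. Drain the batch on a filter and pass through 50 mL water, 75 mL acetone and 2.5 mL DMSO.
2. Transfer it to 10 mL DMSO until entirely dissolved, which takes roughly 90 minutes.
3. Keep adding acetone until no further dense precipitate appears.
4. Filter, wash with 50 mL acetone and soak overnight in 100 mL acetone.
5. Filter again and wash with 25 mL water, then 50 mL acetone.
6. Let it air-dry for two days, and seal it for storage at 4 °C.

Then replace your plate reader check with fluorescence recovery after photobleaching.

7. Make a 1.5% gel using boiling water, and cover it with water once set.
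8. On your confocal, focus about 100 µm above the coverslip and record the starting intensity, Ipre.
9. Bleach a 10 µm spot, immediately record I₀ and follow I(t) for about 500 seconds. Do several spots, letting one run for 1–2 hours.
10. Plot R(t) = [I(t) − I₀]/[Ipre − I₀] and read the mobile fraction from its plateau.

Your water-washed piece should recover, while the purified gel should stay at zero within noise. Be suspicious of a spot that is hard to bleach, since free dye may be refilling it. If you see recovery, repeat from step 2. Keep both the dissolution and the overnight soak, as their separate contributions are unknown, and introduce the islets only once the batch passes.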